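An old broken wrist and an old spinal fracture earn the same "yes" in the Canadian FRAX fracture calculator. One estimate covers both histories, so people with a clinically diagnosed spinal fracture are assigned too little risk.

Likewise, when adults hunt for rewards after a demonstration, hiding it leads a minority, for unknown reasons, to copy even its failures. Averaged with everyone else, they make the whole group look forgetful.

In both, something large in one part fades when merged with the rest.

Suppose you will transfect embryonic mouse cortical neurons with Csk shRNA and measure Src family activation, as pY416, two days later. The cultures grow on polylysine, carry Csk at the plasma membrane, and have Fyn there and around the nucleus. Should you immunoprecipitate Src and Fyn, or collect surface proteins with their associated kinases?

The first option gives one reading for several pools, and any that stay unchanged will mute the one that responds.

| Case | Merged measure | Distinctive part | Remainder |
|---|---|---|---|
| Fractures | Risk after "yes" | Spinal fractures | Lower-risk histories |
| Searching | Mean errors | Copiers | Other adults |
| Neurons | Total pY416 | Surface kinase | Probably perinuclear kinase |

Knockdown can activate kinase near the membrane while barely changing total pY416. Immunoprecipitation still mixes the pools, so you might wrongly report no activation.

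Choose surface capture. People can be regrouped afterwards, but location must be marked before lysis. Label intact cells with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, quench with glycine, and lyse in 1% Triton X-100 with phosphatase inhibitors. Omit SDS, which would detach the kinases from their labelled partners. Capture on streptavidin, and compare pull-down pY416 divided by input pY416 between knockdown and scrambled cultures.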